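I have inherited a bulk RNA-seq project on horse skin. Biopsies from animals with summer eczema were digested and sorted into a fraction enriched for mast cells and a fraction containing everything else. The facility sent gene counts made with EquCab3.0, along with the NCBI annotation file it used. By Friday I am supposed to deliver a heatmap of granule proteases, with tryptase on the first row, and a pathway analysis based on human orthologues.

A row in a count table takes whatever name the annotation gave its locus, even when that name belongs to another gene. Horse tryptase appears to be filed as RET in EquCab3.0, reportedly in NCBI release 103, and bulk libraries would inherit that label just as single cells do. If I pulled out TPSAB1 and TPSB2 and then combed the LOC entries, I could miss an abundant transcript entirely. Product descriptions might be wrong too.

First I need to establish that the sort worked without relying on tryptase. MS4A2, FCER1A, LTC4S, HPGDS and GATA2 should all be higher in the enriched fraction.

Next I will compare the fractions, paired by horse, and order genes by fold change. I am looking for leading names that make little sense in a mast cell, starting with RET.

Then comes the part that settles it. Using the facility's own annotation, I will translate the candidate's coding sequence and align the product with human tryptases. Roughly 275 residues would fit tryptase, whereas roughly 1,100 would fit the kinase. I also want high homology and conservation of the catalytic histidine, aspartate and serine. If their release already names things correctly, I will leave it alone.

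After that I will plot the candidate's normalised counts beside MS4A2 and FCER1A for every library. All three should rise together.

If everything agrees, the first heatmap row becomes "tryptase (annotated as RET)". I must change the mapping before converting to human orthologues, or the pathway software will read a granule protease as kinase signalling. My methods paragraph should say that the assignment is indirect and leaves TPSAB1 versus TPSB2 unresolved.

I will also avoid inferring how common mast cells were in the skin from what survived processing. That question needs stained material from the same biopsies.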